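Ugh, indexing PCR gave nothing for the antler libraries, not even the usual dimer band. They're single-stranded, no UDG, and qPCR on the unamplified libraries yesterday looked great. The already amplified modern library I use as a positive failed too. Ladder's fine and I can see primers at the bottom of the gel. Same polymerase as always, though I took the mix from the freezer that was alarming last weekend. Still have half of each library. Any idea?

My bet is that the polymerase mix was damaged in that freezer. An already amplified library should work easily, so its failure, along with the missing dimer, points to the PCR itself. Yesterday's qPCR says your antler libraries are probably fine, so keep the remaining halves frozen until the control works.

These are the possibilities, in order:

1. The mix has died. Replace it with a tube from another freezer, and distrust any dNTPs stored beside it. Many mixes survive a thaw, though, so confirm this before binning the stock.
2. Something was left out or the primers were wrong. Primers on the gel don't prove that both went in, so check that you used a P5 and a P7 at the right concentration, and make fresh dilutions.
3. The cycler ran the wrong program. Check the log, especially the hot-start activation, and try another block if anything looks odd.

To separate these, run the modern positive with suspect and fresh mix, each with old and fresh primer dilutions, plus a water blank. If only fresh mix works, it was the freezer, and if only fresh primers work, it was the primers. If all four work, it was probably a setup slip. If none do, change the cycler and control aliquot.

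Don't throw away the failed reactions. If nothing amplified, the template should still be in whatever you didn't load. Recover it on a MinElute column and reamplify with the same index pairs, in case a little indexing did occur.

Make sure any replacement enzyme reads through uracil, since these are untreated libraries. AmpliTaq Gold, PfuTurbo Cx and KAPA HiFi Uracil+ do, whereas standard Q5 and Phusion stall, and your modern control wouldn't reveal that. Once the control is back, try one recovered antler library, choosing cycles from a fresh qPCR, before committing the rest.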